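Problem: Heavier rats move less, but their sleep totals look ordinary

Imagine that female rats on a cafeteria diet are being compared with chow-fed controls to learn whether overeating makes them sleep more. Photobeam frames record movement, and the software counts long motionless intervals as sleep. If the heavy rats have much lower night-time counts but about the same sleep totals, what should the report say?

Interpretation: These readings would not establish equal sleep. In male C57BL/6J mice made obese by diet, scoring beam-free intervals misses an EEG-established excess of one to two hours a day, even while counts show reduced activity. Inactivity scoring can therefore return a null in animals known to sleep more. Whether it does so in female rats is unsettled, so treat the software's totals as unvalidated.

Adjusting the interval is a poor first fix, since cutoffs of 20, 30, 40 and 50 seconds all fail in those mice.

Action:

1. Keep the raw counts and summarize them as locomotor activity in two-hour blocks, by light and dark phase, and per day.
2. Record EEG/EMG from cafeteria-fed and control rats in matching housing. It distinguishes sleep from lying awake.
3. To qualify the frames for later cohorts, run them during the EEG recording and confirm normal weight gain. Accept their scoring only if EEG shows excess sleep and the beams recover a similar amount.

For this report, state that the heavy rats move less at night, and replace the software's sleep totals with the EEG values.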